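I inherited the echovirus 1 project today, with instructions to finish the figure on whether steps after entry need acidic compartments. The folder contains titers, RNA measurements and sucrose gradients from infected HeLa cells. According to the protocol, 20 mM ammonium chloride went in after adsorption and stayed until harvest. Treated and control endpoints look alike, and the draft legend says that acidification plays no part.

Every treated dish received the drug at the same early moment. That leaves the question open, because a dose that does little when present throughout can strongly suppress titer, RNA and capsids when first given during exponential growth. More replicates would not help. I need different start times.

First, I will run a synchronized, single-cycle curve to see when RNA and titer climb in our cells.

Next comes the decisive experiment. Separate dishes will get their first dose straight after adsorption, shortly before the climb, in its middle, at its finish and on the plateau. Sensitivity can fade within a sixth of the cycle, so I will fill any wider gaps around the climb. Controls get matching medium changes, and I will harvest everything at once.

For each start, I will compute log10(treated/control) for both readouts. A sister dish frozen at dosing will tell me whether material stopped accumulating or was lost.

Entry gets its own test, in which I bind virus in the cold, warm briefly with drug and wash it out.

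If a window appears, I will examine empty and full capsids on gradients, maturation cleavage on gels and replication sites by double-stranded RNA staining. Before blaming assembly, I must measure viral translation and compare with a replication inhibitor, since making less protein also erases labeled capsid peaks.

I will also repeat the series with bafilomycin and measure vesicle pH under both long and sudden exposure. Acidity returning only during long exposure would support compensation, although damage from an abrupt shift remains possible.

The precedent is thin, and this virus may show no reversal. Still, I can restore the draft's claim only if all additions do nothing despite confirmed neutralization. For now, the legend will read, "Final yield was unchanged under continuous treatment."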